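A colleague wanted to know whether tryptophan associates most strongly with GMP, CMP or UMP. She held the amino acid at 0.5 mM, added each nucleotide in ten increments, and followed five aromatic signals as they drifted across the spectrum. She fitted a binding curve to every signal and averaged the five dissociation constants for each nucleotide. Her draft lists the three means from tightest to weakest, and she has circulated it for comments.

Averaging separate fits is common, but it gives the least informative signal an equal vote. A tiny or almost straight shift can return an extreme Kd that reorders the means. Choosing one favorite proton can also change the winner. I recommend the following revision for these fast-exchange data.

Keep the separate fits as diagnostics, extend them to all resolved, nonexchanging protons, and state which regions lack a probe. The model is δ = δ₀ + Δδmax·f, with f = L/(Kd + L) for excess nucleotide L. Should Kd lie near the tryptophan concentration P, use f = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd.

Look at whether each curve bends toward a plateau. Straight lines fix only Δδmax/Kd and support no ranking. Test stability through several hundred refits, each with new starting guesses and one random point removed, but bootstrap the confidence intervals, since those refits vary too little.

Most importantly, replace each mean with a simultaneous fit sharing one Kd, provided any disagreement comes from small or nearly linear shifts. The larger, more reliable movements will then dominate. Print the per-proton range beside the result.

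The exception is disagreement among large, saturating shifts, signaled by patterned residuals in the joint fit or by log Kd differences whose intervals exclude zero. Those need individual apparent constants. They do not prove contact with different ring positions, because competing 1:1 geometries should yield the same Kd everywhere. Consider multiple occupancy, and investigate pH, metals and referencing behind any outlier or early plateau.

Then tabulate placings across roughly 10,000 bootstrap draws, and rerank with each proton withheld. Wherever two nucleotides swap, the draft should call their order probe-dependent and identify the signal. It should also acknowledge that pooling remains unvalidated for amino acids with nucleotides. A central claim needs support from a second experimental method.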